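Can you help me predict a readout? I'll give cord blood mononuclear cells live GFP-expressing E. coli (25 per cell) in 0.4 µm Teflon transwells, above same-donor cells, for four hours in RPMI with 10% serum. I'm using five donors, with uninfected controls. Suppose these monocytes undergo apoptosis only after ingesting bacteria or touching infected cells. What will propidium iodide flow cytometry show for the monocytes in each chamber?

Let's draw the two chambers and ask what can reach each. Upstairs, monocytes can ingest bacteria and touch infected neighbours. Downstairs, they receive only what crosses the membrane. That includes endotoxin and cytokines, which may activate them but, on our assumption, cannot trigger apoptosis.

Could whole bacteria get through? E. coli is roughly 0.5–1 µm wide, so an intact 0.4 µm membrane should retain nearly all of them without pressure driving filtration. To shift the lower readout, enough would have to cross to infect several percent of the monocytes. Rare escapees are unlikely to manage that in four hours, even with growth. We can check for a tear or spill by looking for GFP-positive cells below and plating that medium.

Next come the surfaces. Teflon binds cells weakly, which helps recovery upstairs, whereas monocytes stick to ordinary plastic below, especially after endotoxin exposure. Collecting only floating cells would enrich for dead ones. If we detach the adherent cells gently, pool them with the medium and gate on monocytes, that bias should be small.

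Then there is the dye. On unfixed cells, PI detects membrane failure and misses early apoptosis, so at four hours it would understate the response. On fixed, permeabilised, RNase-treated cells, it shows apoptosis as a sub-G1 DNA population, which suits our question better. Ingested bacteria also bind PI, but even 25 genomes amount to only about 2% of a monocyte's DNA.

So we expect more apoptotic monocytes in the infected upper chamber, including GFP-positive cells and possibly GFP-negative neighbours, while the lower chamber stays at about its uninfected control level. The upper increase may be modest with cord blood at four hours. We should score it as sub-G1 DNA, or add annexin V if we stain unfixed cells.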